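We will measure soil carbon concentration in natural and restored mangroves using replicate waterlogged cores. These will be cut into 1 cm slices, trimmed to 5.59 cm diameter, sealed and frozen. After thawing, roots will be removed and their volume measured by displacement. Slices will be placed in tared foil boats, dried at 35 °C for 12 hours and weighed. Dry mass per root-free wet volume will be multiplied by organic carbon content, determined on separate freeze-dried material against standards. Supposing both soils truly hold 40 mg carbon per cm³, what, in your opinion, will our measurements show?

Let's write carbon concentration as dry mass divided by volume, times carbon fraction. Our carbon fraction comes from freeze-dried material, so the weighed slices must be equally dry. Gentle drying at 35 °C suits loose, drained soil spread thinly, often for days, and even then bulk density normally needs a correction from drying at 105 °C. It relies on little water and open pores. We have saturated, salty, probably fine-grained mud sitting in foil.

Each slice is about 24.5 cm³. At an illustrative bulk density of 0.6 g/cm³, it holds roughly 15 g of solids and 18 g of water. Just 1.5 g of remaining water inflates our answer by 10%, so we would need to remove over 90% of the water to do better than that. Twelve hours at 35 °C is unlikely to achieve this, especially as clay, organic matter and salt retain moisture. If a quarter to a half remains, our true 40 reads as roughly 52 to 64 mg/cm³. The carbon standards will not detect the error.

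Would it cancel between forests? It would only if both retained the same water per gram of solids. A lighter, more organic soil, often the natural one, will probably be inflated more.

We should therefore expect both soils to read above 40 mg/cm³, plausibly by tens of percent, and possibly to show a false difference favouring the wetter soil. We should freeze-dry the slices or dry them at 60 °C to constant mass, checking a subset at 105 °C, before calculating bulk density.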